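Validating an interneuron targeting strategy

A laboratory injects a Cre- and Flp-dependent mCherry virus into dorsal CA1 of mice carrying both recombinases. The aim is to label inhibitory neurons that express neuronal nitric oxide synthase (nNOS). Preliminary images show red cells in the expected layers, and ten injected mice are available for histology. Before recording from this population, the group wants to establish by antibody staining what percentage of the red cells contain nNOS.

The most consequential choice is the fixative concentration. Customary 4% paraformaldehyde (PFA) can obscure nNOS, probably by masking its epitopes, and may halve the apparent overlap. Correct targeting then resembles leakage. Use brief fixation in 1% PFA, and do not rely on an abbreviated 4% post-fix.

1. Give all mice the same stimulation history, because prior activation may change nNOS staining.
2. Make up 1% PFA in 0.1 M phosphate buffer, pH 7.4. Keep this tissue away from 4% at all stages, perfusion included.
3. Determine the duration. One starting scheme, not yet validated, is to decapitate deeply anesthetized mice and immerse blocks containing hippocampus for one, two or four hours at 4°C. Accept the shortest interval that preserves mCherry and morphology to the center of the block.
4. Prepare reference tissue in 4% PFA.
5. Wash promptly. Lightly fixed blocks are soft, so embed them in agarose for the vibratome, or cryoprotect and freeze them. Section at about 50 µm.
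6. Stain both preparations in one batch. A handful of intense cells does not show that faint ones are being detected.
7. Acquire thin confocal planes and confirm that each signal lies inside the red cell. Light fixation exposes nNOS in pyramidal neurons and their dendrites, which disqualifies them as negative controls.
8. For every mouse, calculate 100 × somata positive for both markers / all mCherry somata, and give the fixation with the value. Examine processes as well. They can stain when the soma does not, making the figure a lower bound.
9. Before attributing poor overlap to leakage, compare the two fixations and examine injected mice lacking Cre or Flp.

Support for this procedure is limited. The separate contributions of time and concentration are unresolved, as is any advantage of immersion over perfusion. The reference tissue shows the benefit for a particular antibody and population, which may be small for strong expressers. Other antigens and fine morphology may require separate, more firmly fixed specimens.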